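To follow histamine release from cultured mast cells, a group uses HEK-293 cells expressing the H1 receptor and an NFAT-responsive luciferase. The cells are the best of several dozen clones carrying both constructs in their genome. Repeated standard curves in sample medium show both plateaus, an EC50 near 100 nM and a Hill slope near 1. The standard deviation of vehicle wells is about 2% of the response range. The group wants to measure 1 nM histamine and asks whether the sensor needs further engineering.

A well's signal is the sum of its cells' outputs. After transient co-transfection, those cells carry widely different plasmid loads, which is the suspected reason that such wells can greatly understate sensitivity. In that case, one integrates the receptor and remeasures before considering amplification. Here, both constructs are already in the genome of a screened clone. Transient copy variation is absent, and the curve can be used as it stands.

With a Hill slope of 1, the fraction of the response range reached at concentration c is f = c/(c + EC50). At 1 nM, this is 1/101, or about 1%.

Detection requires a signal three standard deviations above the vehicle mean, so f must exceed 0.06. Rearranging gives c = EC50 × f/(1 − f), which puts the detection limit near 6 nM.

The sensor therefore falls short by about sixfold, and developing an amplifier is reasonable. Because amplification can also raise background, the group should remeasure vehicle scatter afterward and confirm graded responses around 1 nM.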